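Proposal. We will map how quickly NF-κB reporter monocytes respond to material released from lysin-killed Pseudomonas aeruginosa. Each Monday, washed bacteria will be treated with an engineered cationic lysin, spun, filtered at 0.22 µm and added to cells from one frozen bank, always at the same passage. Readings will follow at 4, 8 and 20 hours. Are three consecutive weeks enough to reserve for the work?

Review. Drift with passage number would ordinarily concern me over three weeks, but your fixed passage deals with that. What the calendar leaves untested is a separation between making the material and measuring it. When components differ in how they clump or stick, a separation keeps some and loses others, and even apparent timing can change. In mouse cerebral malaria, sections from flushed brains put the start of clotting too late, probably because only firmly lodged clots withstand the flush.

Your filter would select the other way, letting free material through and holding back bulky pieces, possibly including inflammatory debris bound up with lysin. You could spend all three weeks recording flat curves, or mistake a weakened response for a slow one.

A 0.22 µm filter can eliminate the NF-κB activity of this kind of supernatant. How widely that holds across lysins is unknown, so reserve a pilot week first. Find a dose and time that leave no colonies when 100 µL is plated, with residual enzyme neutralised, and incubated at least overnight at 37°C. Compare unfiltered and filtered portions of one preparation at several dilutions in triplicate, checking monocyte viability. Then run the three time courses on unfiltered material with appropriate antibiotics, plating every Monday's batch and keeping filtrate only as its paired comparison.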